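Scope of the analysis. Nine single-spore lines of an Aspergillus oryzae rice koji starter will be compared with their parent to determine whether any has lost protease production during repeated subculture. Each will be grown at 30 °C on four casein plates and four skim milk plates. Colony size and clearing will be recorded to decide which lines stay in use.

Loss of activity will not be inferred from freshly incubated plates, because A. oryzae can hide its clearing under its own growth. All lines and the parent will be scored on day 10, after three days at 30 °C and seven at 4 °C. We adopt this as a practical default, with no claim that it surpasses earlier readings or other storage periods. The milk agar will omit nitrate so that faint activity has a better chance of showing. A line lacking a halo will be retired only if a supernatant assay confirms the loss.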